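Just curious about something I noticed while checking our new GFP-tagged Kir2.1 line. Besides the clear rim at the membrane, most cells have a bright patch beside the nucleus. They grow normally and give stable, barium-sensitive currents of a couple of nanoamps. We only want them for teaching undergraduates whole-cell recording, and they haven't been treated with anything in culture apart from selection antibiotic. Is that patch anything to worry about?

No, that patch is nothing to worry about. It is almost certainly the Golgi, with perhaps some nearby recycling endosomes. Kir2.1 passes through the Golgi on its way to the surface, and export from there is a sorting step that can back up when the channel is overexpressed. GFP shows you all of that protein in transit, so a bright spot beside the nucleus is a very common sight in lines like this.

What matters for your purpose is the clear rim, normal growth and stable, barium-sensitive current, and you have all three. The internal pool doesn't contribute to the whole-cell current, and I wouldn't spend time on marker stains or try to get rid of it.

A couple of nanoamps is a good size for teaching, since it is obvious even with an imperfect seal. It also makes a handy lesson in series resistance, because 2 nA through an uncompensated 10 MΩ gives a 20 mV error. Have the students choose isolated, moderately bright cells with a clean rim, as the brightest can have currents too large to clamp well and touching cells may be electrically coupled.

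For a simple practical, hold near the resting potential and step from about -120 to +20 mV, then add 100 to 300 µM barium and subtract the traces. Turn off P/N leak subtraction, since the channel is open at the voltages it normally uses, and keep sulfate and phosphate out of the barium solution to avoid precipitation. If there is time, raising external potassium from 5 to 20 mM shifts the reversal potential by about 35 mV, which is a satisfying test of the Nernst equation.

Freeze a good batch of early-passage vials now and keep the selection going, because expression in stable lines can drift. Thawing a vial a couple of weeks before each course should give every class much the same cells.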